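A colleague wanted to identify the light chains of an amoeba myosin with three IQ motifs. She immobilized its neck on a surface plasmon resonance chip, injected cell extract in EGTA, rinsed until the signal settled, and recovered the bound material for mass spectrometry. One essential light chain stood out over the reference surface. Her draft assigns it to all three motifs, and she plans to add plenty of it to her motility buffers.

The chain is a good candidate for one site, but the data cannot give it all three. Rinsing a chip, like washing beads, selects for slow dissociation. Calmodulin can disappear during an EGTA rinse even if it fills most of the working motor's neck in EGTA.

She should repeat the capture in 1 mM EGTA and in 1 mM calcium, against a reference lacking the IQ motifs, and keep candidates from either. Whatever appears, she should coexpress the motor with the essential chain and calmodulin, and purify it with free calmodulin present.

The most informative step is then to titrate each chain into gliding assays, alone and together, covering about 0–10 µM calmodulin. A rise in speed with calmodulin suggests vacant sites. If extra essential chain reduces that rise, it is probably competing for those sites, and her planned buffer would slow the motor. She should then supply it only by coexpression and keep calmodulin saturating. Better capture in calcium would not justify calcium in motility buffers, since it strips calmodulin from some myosins.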